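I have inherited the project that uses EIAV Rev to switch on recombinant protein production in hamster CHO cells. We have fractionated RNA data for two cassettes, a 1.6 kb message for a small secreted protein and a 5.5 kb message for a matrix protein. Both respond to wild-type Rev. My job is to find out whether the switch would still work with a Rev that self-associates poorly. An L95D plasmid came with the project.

If I use that plasmid as supplied, both cassettes will probably look dead, and I won't know why: L95D spoils nuclear localization as well as multimerization. I'll fuse an SV40 nuclear localization signal to its C-terminus first, remembering that rescue is incomplete and small losses prove little. E109K would localize unaided, but its leftover self-association could falsely reassure me.

I also can't let the small cassette speak for the large one, since the need for multimerization tends to grow with RNA length. Each gets its own wild-type comparison. I'm unsure how well this transfers to CHO cells, so I'll stain for nuclear Rev.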